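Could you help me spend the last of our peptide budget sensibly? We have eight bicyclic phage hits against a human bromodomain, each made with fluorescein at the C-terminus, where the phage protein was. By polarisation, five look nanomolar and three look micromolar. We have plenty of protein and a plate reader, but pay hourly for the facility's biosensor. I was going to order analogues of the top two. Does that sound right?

Buy the eight unlabelled peptides before any analogues. Your best binder could be among the bottom three, because surviving fusion to phage does not show that an end accepts fluorescein. A dye there can cost two orders of magnitude in affinity. Evidence on how often is thin, but this plan will settle it for your hits.

1. Use each existing conjugate, at about 1 nM, as the tracer for its own unlabelled partner. Another family's tracer might occupy a different site.
2. Add enough bromodomain to bind 50–80% of the tracer. The weak conjugates will serve, given more protein.
3. Titrate in unlabelled peptide and fit the full competitive equilibrium, using that tracer's own Kd. Avoid Ki = IC50/(1 + L/Kd), where L is tracer concentration, because it ignores depletion.
4. Book surface plasmon resonance for hits whose competition values crowd near the protein concentration, where the plate assay cannot separate them.

Choose parents for your analogues from the unlabelled ranking, and abandon a hit as weak only on that evidence.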